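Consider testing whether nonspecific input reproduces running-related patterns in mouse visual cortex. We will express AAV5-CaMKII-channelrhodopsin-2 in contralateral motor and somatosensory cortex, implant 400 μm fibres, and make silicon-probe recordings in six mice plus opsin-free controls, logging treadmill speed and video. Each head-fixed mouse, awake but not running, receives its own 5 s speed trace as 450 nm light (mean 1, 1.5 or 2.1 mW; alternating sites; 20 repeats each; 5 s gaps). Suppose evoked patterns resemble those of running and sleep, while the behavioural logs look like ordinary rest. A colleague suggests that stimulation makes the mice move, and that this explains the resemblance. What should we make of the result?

Let's start with the dose. A 400 μm fibre has a face of about 0.13 mm², so we deliver roughly 8 to 17 mW/mm², against around 1 mW/mm² needed to drive channelrhodopsin appreciably. Scattering confines strong activation to several hundred micrometres. That could recruit motor output, so our colleague's idea deserves a check.

How much movement would it take? For locomotion to explain the pattern, we would need stepping at perhaps centimetres per second, on a good share of trials. With 20 repeats at three powers, we have at least 300 s of stimulation per mouse, and the treadmill would hardly miss that. Whisking and fidgeting also drive visual cortex, but bouts lasting hundreds of milliseconds span several ordinary video frames. Both logs look like rest. A tiny twitch could escape us, but is unlikely to sustain a running-like pattern for 5 s.

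Could the drive run out? Channelrhodopsin partly desensitises within tens of milliseconds and recovers over seconds, but retains a plateau current. Alternating sites gives each about 15 s of darkness, so we may compress the waveform without losing the input. Heating should be a few tenths of a degree at most, and the opsin-free mice cover both that and seeing the light.

Provided those controls lack the pattern, we should accept that artificial, nonspecific input can evoke running-like and sleep-like structure in visual cortex without overt movement. The colleague's explanation predicts behaviour that we looked for and did not see. The result supports patterns shaped by existing circuitry, although it does not show that natural running uses the same pathway.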